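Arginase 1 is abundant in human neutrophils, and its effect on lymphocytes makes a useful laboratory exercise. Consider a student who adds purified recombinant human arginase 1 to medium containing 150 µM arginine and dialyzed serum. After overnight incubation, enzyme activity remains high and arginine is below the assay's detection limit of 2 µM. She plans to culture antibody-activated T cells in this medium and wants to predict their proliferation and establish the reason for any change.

The expected result is suppression. Caution about this prediction is needed when intact neutrophils have conditioned the medium. They release a small stimulatory factor within minutes, while their arginase generally needs 48 to 72 hours of conditioning to dominate. An overnight cell supernatant can thus enhance proliferation despite high enzyme activity. Here the enzyme is recombinant, so no neutrophils were present to supply the stimulant, and the arginine is already gone. The standard procedure is appropriate.

1. Prepare enzyme-treated medium alongside a control given only the enzyme's storage buffer. Incubate both for the same period.
2. Prepare a third batch with enzyme and 1 mM nor-NOHA added together. Measure its arginine afterward to verify that inhibition was sufficient. Adding inhibitor after depletion would leave the cells without arginine.
3. Include medium with inhibitor alone to reveal direct drug effects, and arginine-free medium to show the response to complete deprivation.
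4. For a rescue condition, add 1 mM arginine to depleted medium when plating the cells. Block the remaining enzyme at the same time so that it does not consume the supplement.
5. Activate equal numbers of T cells in each medium for 48 hours. Add labeled thymidine for a further 16 hours and count its incorporation. Keep unactivated wells to establish background.
6. Calculate relative proliferation as counts in test medium divided by counts in the activated buffer control, keeping each donor separate.

The enzyme-treated medium should behave much like the arginine-free control. Protecting or replacing arginine should bring relative proliferation back toward one. That pattern can be read directly as suppression through arginine depletion, and no search for an early stimulatory phase is needed. If rescue fails, measure arginine at the end of culture and check the enzyme preparation for toxicity.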